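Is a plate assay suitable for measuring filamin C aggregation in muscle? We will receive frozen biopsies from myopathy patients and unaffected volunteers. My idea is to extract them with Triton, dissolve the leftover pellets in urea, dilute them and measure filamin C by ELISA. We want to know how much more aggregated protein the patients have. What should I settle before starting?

Most people would begin with that Triton pellet, but filamin C binds actin, so insolubility alone may say little about aggregation. Another actin-binding protein, TRIOBP-1, shows the danger. In certain human cortex samples it is reduced in mild pellets from schizophrenia and depression patients, yet detected much more often in their stringent pellets. Nobody should assume the same for muscle, but it is a good reason to check.

What matters most is a pellet that loses actin and keeps a known aggregate. Try this brain protocol on spare muscle with microscopically confirmed aggregates.

1. Keep everything at 0–4 °C, with 50 mM HEPES pH 7.5 in all extraction and wash buffers. Homogenise to 10% (w/v) in 250 mM sucrose, 5 mM MgCl2, 100 mM potassium acetate, 2 mM PMSF and protease inhibitors. Save some input.
2. Add Triton X-100 to 0.5% and spin at 20,000 × g for 20 minutes. Resuspend in the same Triton buffer and repeat. Use 130,000 × g for 45 minutes thereafter.
3. Wash twice in 1.6 M sucrose, 100 mM potassium acetate, 1 mM PMSF and 0.5% Triton.
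4. Rotate for 16 hours in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2, protease inhibitors and 40 units/mL DNase I. Spin, then wash once without DNase and twice in 0.5% sarkosyl.
5. Dissolve in 10 mM Tris, 0.5 M triethylammonium bicarbonate, 8 M urea and 1% SDS.
6. Blot input and pellet for actin and the known aggregate. Try harsher washes if actin persists, or gentler ones if the aggregate vanishes.

Confirm that your ELISA tolerates the diluted buffer. If signals are too faint to quantify, score blots blind as positive or negative, remembering that a negative does not exclude aggregation. Commit the biopsies only to a preparation that passes step 6, and if none does, measure the aggregates by imaging sections.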